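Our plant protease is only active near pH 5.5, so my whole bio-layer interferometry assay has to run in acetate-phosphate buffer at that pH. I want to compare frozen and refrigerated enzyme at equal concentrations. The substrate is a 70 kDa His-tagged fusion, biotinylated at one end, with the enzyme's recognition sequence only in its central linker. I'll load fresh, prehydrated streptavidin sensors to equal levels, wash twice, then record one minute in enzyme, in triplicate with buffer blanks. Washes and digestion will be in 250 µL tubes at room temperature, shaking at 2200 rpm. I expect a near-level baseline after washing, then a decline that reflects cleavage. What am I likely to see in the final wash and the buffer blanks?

The signal depends on how much protein stays at the sensor tip, so the question is whether your substrate can leave, or anything else can arrive, when no enzyme is present.

The first possible exit is the attachment. At pH 5.5, histidines become largely protonated, and a His tag held on a nickel sensor would tend to let go. Your substrate is held through biotin, however, so the tag carries no load. Streptavidin binds biotin very tightly at this pH, and even a dissociation rate of 10⁻⁵ per second would remove only about 0.06% in a minute. Shaking at 2200 rpm speeds the exchange of solution at the tip, but supplies far too little force to break that bond.

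Some substrate may be loosely adsorbed instead, particularly if pH 5.5 is near its isoelectric point. That material could give an early drop in the first wash, but it is a limited pool that two well-mixed washes should deplete. Any remaining tail would also appear in your equally loaded blanks and be subtracted.

The tethered protein could also break or rearrange. Peptide bonds do not hydrolyse appreciably in minutes at this pH and temperature, and fresh sensors bring no protease from an earlier run. Any settling of the layer in response to acidity should begin during loading, since you use one buffer throughout. Prehydration deals with sensor swelling, and evaporation from 250 µL is negligible over this time.

That leaves what changes when you move into enzyme. Cutting the central linker should release the untethered portion while the biotinylated portion stays, so the signal should head towards a plateau above the unloaded level. Enzyme binding could briefly offset that decline, but cannot affect the washes or blanks. Storage additives could matter to the comparison, though, because something like glycerol in only one stock would shift the optical signal and could alter the rate.

I therefore expect a near-level final wash and near-level blanks, perhaps with a small step on changing tubes and slight drift, against which cleavage should appear as an additional decline. Go ahead as planned, and if the two stocks have different storage buffers, match the final composition across both enzyme samples and the blanks.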